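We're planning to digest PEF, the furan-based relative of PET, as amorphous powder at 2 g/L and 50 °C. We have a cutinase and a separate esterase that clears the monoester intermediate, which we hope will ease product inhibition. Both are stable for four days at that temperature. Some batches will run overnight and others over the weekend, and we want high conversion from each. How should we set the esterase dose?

One would normally ask whether the enzymes survive a weekend, but your stability figures answer that. I'd look instead at asking one dose to serve two durations. Protection against a reaction's own product grows in value as the product collects, whereas the protecting agent can obstruct the catalyst from the outset. Your esterase could therefore be a burden overnight and an asset by Monday, and tuning it on either schedule could waste polymer on the other.

With PET, free MHET hydrolase can behave this way. Even low doses can give less conversion at 24 hours, though cleaner product, and an intermediate optimum emerges only at about 48. The cause isn't settled and other groups' findings vary, so for PEF this is only a suspicion.

To settle it, hold the cutinase constant and add esterase at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Sample at 12, 24, 36 and 48 hours and at both real harvest times. Count diacid, monoester and diester together, and divide by the esterase-free total for that hour. Values under one mean net interference. Then select and confirm a dose for each schedule, accepting that the overnight dose may be zero.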